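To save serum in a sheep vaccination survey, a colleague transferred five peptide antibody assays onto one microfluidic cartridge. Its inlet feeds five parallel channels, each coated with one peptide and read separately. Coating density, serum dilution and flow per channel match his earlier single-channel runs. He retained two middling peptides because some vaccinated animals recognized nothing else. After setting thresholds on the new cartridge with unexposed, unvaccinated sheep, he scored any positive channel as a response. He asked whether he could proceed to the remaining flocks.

The approach is sound, and the survey can go ahead with all five peptides.

A reviewer should ask whether consolidating the assays has placed different peptides side by side at the molecular scale. When it does, as in a well coated from a peptide cocktail, sera typically read lower than on their best antigen alone. The likely reason is that fewer antibodies can anchor both binding sites. Sheep recognizing only the two middling peptides would be among the first missed.

In this cartridge, however, the assays share only an inlet. Every channel presents a single peptide at its original density, so the opportunity for two-site binding is unchanged. Removing the middling peptides would merely discard real responders, and no allowance for signal loss is needed.

He should report responders as a fraction of animals tested, together with the specificity of the five-channel rule. Since merged peptide tests have not performed alike in every laboratory, he should include several previously measured sera among his ordinary run controls and confirm that their readings agree.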